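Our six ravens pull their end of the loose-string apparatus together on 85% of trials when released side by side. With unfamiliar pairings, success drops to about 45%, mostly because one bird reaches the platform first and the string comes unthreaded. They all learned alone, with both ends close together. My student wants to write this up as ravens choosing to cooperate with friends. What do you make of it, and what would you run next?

I think you have shown that familiar pairs succeed more often, but not yet that they choose to cooperate. Birds trained alone can simply have learned to approach and pull, which works whenever two arrive together. Familiar birds probably arrive together because they tolerate each other near food, while a wary bird hangs back. The unthreaded strings suggest that the first bird pulls without regard to its partner.

Start with your videos, scoring the arrival gap and whether the first bird pauses. If familiar and unfamiliar pairs do equally well at the same gap, timing is enough to explain the result. Then I would run these, in order:

- Delay one bird's release by 2, 5 or 10 seconds, mixed with simultaneous releases, for about 20 trials per delay over several days. This is the key test, because a bird that takes account of its partner should hold off pulling.
- Test each bird alone, mixing trials with the ends close together and too far apart. Pulling only when it can succeed suggests that it recognises when help is needed.
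- Measure how readily each pair feeds side by side without the apparatus, to see whether tolerance predicts success. Score friendship separately, from preening and proximity in the aviary.
- If they wait, offer a choice between two platforms with a different partner at each, swapping sides. Include trials where food is available without help, since a bird may just like being near a friend.

If they don't wait, train with delays increasing from one second, then test longer, untrained delays. A longer string also helps by forgiving small arrival gaps. Keep easy trials in every session so that failures don't extinguish pulling, and report results by bird and pair, since one nervous raven out of six could drive much of the drop.

If your student wants to write now, "familiarity improves coordination in a loose-string task" is a defensible claim.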